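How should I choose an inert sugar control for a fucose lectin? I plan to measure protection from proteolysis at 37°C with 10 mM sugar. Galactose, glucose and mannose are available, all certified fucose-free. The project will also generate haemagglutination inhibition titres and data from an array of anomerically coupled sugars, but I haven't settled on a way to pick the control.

**Best answer**

Many people would first ask about fucose contamination, but your certified stocks cover that.

The temptation will be to take whichever candidate comes up blank in both datasets. Before trusting any such double verdict, try naming one fault that would fool both methods, because the second offers no protection against it. Mycologists meet this when two inhibitors of one enzyme only slow a strain that is badly impaired by deleting the gene. Possibly neither drug achieves full inhibition inside the cell.

For you, that fault is a separate site that buries the anomeric hydroxyl. Coupling keeps array sugars out of it, and filling it doesn't release red cells. A control bound there might itself protect the protein, making fucose's specific effect look too small.

A sugar negative by both methods can bind about as well as fucose, so choose by isothermal titration calorimetry. Test fucose and all three candidates, starting with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer. Subtract sugar-into-buffer runs, and recheck flat curves at a different temperature, since binding can produce little heat. Then calculate occupancy as [sugar]/(Kd + [sugar]). At your 10 mM, even a Kd of 45 mM fills 18% of sites, so accept only a candidate that leaves them essentially empty.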